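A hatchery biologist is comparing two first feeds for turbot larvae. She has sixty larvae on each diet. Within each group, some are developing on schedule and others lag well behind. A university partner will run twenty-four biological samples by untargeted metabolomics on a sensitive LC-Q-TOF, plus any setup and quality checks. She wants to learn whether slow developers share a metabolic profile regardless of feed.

**Question 1. What should go into each of her twenty-four tubes?**

Each should hold one larva whose developmental stage was recorded before freezing. She should take twelve per diet, including both slow and normal developers. Each is freeze-dried, bead-milled in 500 µL of 80% isopropanol and centrifuged. Spare larvae on the standard feed supply a pooled quality-control reference, diluted to one larva equivalent.

**Question 2. Why not use all the animals by putting five in every tube?**

Extra tissue need not reveal extra features. With a sensitive instrument, one small fish larva can provide as many filtered features as ten. Meanwhile, mixing slow and normal developers gives an average that may describe neither, and the individual profiles cannot be recovered afterward.

**Question 3. What would justify changing this design?**

The approach rests on limited zebrafish evidence, and laboratories disagree about how well it holds. She should first extract one, two and ten turbot larvae, filter against blanks and reference samples, and compare what remains. A clear loss of coverage or of needed metabolites in singles would justify pooling.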